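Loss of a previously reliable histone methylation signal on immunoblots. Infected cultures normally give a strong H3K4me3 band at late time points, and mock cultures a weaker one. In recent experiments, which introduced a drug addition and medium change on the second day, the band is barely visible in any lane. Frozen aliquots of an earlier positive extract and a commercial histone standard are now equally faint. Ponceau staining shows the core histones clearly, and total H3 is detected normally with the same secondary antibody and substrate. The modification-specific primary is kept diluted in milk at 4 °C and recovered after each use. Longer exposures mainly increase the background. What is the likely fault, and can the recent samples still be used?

The reused H3K4me3 primary has most likely deteriorated or become depleted in milk. The recent samples are probably fine: the old extract and commercial standard have faded too, which the drug and medium change cannot explain. Normal Ponceau and total H3 results clear the transfer, secondary and substrate.

1. Discard the working solution and dilute fresh antibody from stock, typically 1:1,000 in 5% BSA in TBST unless the datasheet differs. Incubate overnight at 4 °C on a blot carrying the standard, the old extract and a recent mock and infected pair.

2. If the controls remain faint, suspect the stock and try a new vial or lot. A dot blot of the standard compares antibodies quickly without using samples.

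3. If the controls recover but recent samples stay faint, there is also a sample difference. Compare infected cultures given no medium change, vehicle medium and drug medium.

Existing membranes can usually be washed, reblocked and reprobed. Those already probed for total H3 are best replaced with a fresh gel, because residual signal at the same position would confound the result. Judge the drug's effect only from the repeated blots, and make the primary fresh for quantitative work.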